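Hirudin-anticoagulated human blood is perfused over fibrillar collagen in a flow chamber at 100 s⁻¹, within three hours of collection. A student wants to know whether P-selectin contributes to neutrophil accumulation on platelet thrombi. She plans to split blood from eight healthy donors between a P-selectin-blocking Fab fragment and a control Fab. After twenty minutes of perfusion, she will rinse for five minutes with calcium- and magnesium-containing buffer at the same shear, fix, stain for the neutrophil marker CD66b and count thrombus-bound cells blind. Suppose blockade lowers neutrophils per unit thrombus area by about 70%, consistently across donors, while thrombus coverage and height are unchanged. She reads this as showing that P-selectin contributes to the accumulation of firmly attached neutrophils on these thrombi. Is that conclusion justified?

The first thing to consider is whether blockade could lower the count by changing the thrombi. Smaller thrombi would offer less surface and alter local flow, but coverage and height are unchanged, and she normalises to area. A Fab cannot cross-link P-selectin or engage Fc receptors, and the control Fab in the same donor's blood accounts for added protein and handling.

Next is whether the conditions allow firm adhesion. Hirudin leaves calcium and magnesium available, and the rinse supplies both, so selectin and integrin bonds can function throughout. Neutrophil supply should not be limiting either, as each millilitre brings a few million. If the Fab failed to saturate the P-selectin exposed on the thrombi, that would understate its contribution rather than create one.

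Could the counted cells merely be rolling or resting there when fixed? At 100 s⁻¹, fluid one cell radius from the wall moves at about 400 µm per second, so unattached cells should clear quickly. A cell rolling at just 2 µm per second would travel 600 µm during the rinse, far beyond a typical thrombus tens of micrometres across. A few might be recaptured downstream, but with no fresh blood arriving, those remaining after five minutes should be predominantly firmly attached. Stragglers are unlikely to explain a 70% difference. CD66b also marks eosinophils, but these are normally only a few percent of granulocytes in healthy donors, again far too few.

That leaves the question of which step P-selectin supports. Blockade could reduce initial capture, subsequent integrin activation or retention, and an endpoint count cannot separate these. However, she claims only that it contributes to the accumulation of firmly attached cells, which holds by any of those routes.

So yes, with blind counts and a consistent reduction across eight paired donors, her conclusion is justified as worded for these thrombi at this shear.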